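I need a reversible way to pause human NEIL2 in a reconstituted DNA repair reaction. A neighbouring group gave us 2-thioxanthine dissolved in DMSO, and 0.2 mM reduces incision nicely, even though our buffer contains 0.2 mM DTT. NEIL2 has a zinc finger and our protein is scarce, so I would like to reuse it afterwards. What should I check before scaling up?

Make sure the finger survives. DMSO solutions of 2-thioxanthine can accumulate an oxidising disulfide, and you should expect no inhibition from pure thione at your dose. Equimolar DTT may merely delay the damage.

Have the gift analysed by LC-MS, and try fresh reduced compound without DMSO. Track liberated zinc for an hour with 100 µM PAR indicator at 500 nm, leaving out EDTA. Compare release rates and incision with no reductant, your DTT and 1 mM TCEP. Progressive release that TCEP prevents points to oxidation, so do not count on reusing that protein.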